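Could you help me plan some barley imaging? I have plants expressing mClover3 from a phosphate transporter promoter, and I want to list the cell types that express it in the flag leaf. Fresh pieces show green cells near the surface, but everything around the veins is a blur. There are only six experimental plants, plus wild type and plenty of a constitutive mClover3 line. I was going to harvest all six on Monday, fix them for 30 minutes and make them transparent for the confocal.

Postpone that harvest and test the preparation on your constitutive line. A briefly fixed leaf can become transparent in ClearSee while losing its fluorescence, which would drop cell types from your list.

The requirements differ by protein. In rice blades, mClover3 needs surface scraping together with three hours of fixation, although 1.5 hours is enough for mTurquoise2, mKOκ and tdTomato. Even scraping or overnight fixation does not adequately protect mNeonGreen. The evidence is limited and qualitative, so these are only starting points for barley.

1. Divide one positive leaf into portions to view alive, just after fixation and after clearing. Do the same with wild type.
2. Keeping the tissue wet, scrape the adaxial face two or three times with a sharp razor. Check that the cells you need remain intact.
3. Mount the live portion in phosphate-buffered saline (PBS), scraped side towards the objective. Excite at 506 nm and collect at 513–523 nm.
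4. Promptly cut the rest into 5 mm pieces in 4% formaldehyde, freshly prepared from paraformaldehyde, with 0.1% Silwet L-77.
5. Hold under vacuum at room temperature for three hours. Release and restore the vacuum five times at the start, then every 15 minutes. Continue even if the pieces sink.
6. Give two one-minute PBS washes and image the freshly fixed portion.
7. Gently agitate the remainder at room temperature in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. Renew it every one to three days. Older leaves may take four weeks.
8. Compare all portions at identical settings and depth. Wild type shows only background, so judge loss against the live positive piece.

If shallow cells have faded, revisit scraping and fixation or work with live scraped leaves. If they stay bright, confirm this on one piece of your transporter line, which may be dimmer, and then harvest.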